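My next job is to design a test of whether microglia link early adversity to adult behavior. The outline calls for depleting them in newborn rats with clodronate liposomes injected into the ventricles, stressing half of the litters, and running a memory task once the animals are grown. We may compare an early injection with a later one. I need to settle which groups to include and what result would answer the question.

The natural first move is to cross stress with clodronate or empty liposomes and see whether the deficit disappears. That assumes the empty particles do nothing. Yet on P2 they bring the percentage of amoeboid microglia in frontal cortex below the saline level by the next day. On P10, under isoflurane, no shape change is detectable.

Behavior gives me another reason for care. Maternal separation impairs working memory in females given empty liposomes on P2, but the deficit doesn't appear with P10 injection. Perhaps swallowing liposomes adds a second challenge. It could also be the cold anesthesia, or the age difference could be luck. I can't escape by injecting late, because P10 clodronate itself reduces spontaneous alternation in adult females.

I'll start by checking our own formulation against saline at each age, collecting brains after 24 hours. My score will be 100 times the unbranched count divided by all microglia counted, since branching averages overlook the change. Saline pups should score far higher after P2 than after P10 injection, or I'll troubleshoot the assay. A gap between vehicle and saline would show activity, though it wouldn't tell me about memory.

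The behavioral groups therefore matter most. At minimum, I need saline animals, both stressed and normally reared. If we can pay for double the groups, I'll cross both rearing conditions with no injection, saline, empty liposomes and clodronate, with enough animals to test interactions.

Then I'll compare stress effects across treatments. A clearly bigger one with empty liposomes than saline sends me to liposome-free depletion. Similar deficits mean that liposomes aren't necessary, leaving the uninjected rats to test the procedure. If the effect in saline rats depends on injection age, I'll first try one anesthetic for both ages, with no assurance that it helps.

I'll budget for all eight groups and reserve the words "stress alone" for a deficit that uninjected rats also have.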